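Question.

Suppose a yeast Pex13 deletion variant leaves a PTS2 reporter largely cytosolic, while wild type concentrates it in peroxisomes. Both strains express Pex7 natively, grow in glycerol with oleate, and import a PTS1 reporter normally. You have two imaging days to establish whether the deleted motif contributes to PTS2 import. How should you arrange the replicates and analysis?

Model answer. The design reads transport from cargo distribution while a reusable carrier is at full abundance. Such measurements can conceal damage when surplus capacity holds output at its maximum. With Pex7, this can make a mutant look normal even though the carrier is poorly recycled.

That concealment requires the mutant to keep up, however, and this one leaves its cargo in the cytosol. Whatever reserve exists has failed to cover the defect, so native expression is sufficient and depletion is unnecessary.

Grow at least three independent cultures per strain, representing both strains on each day. Image with fixed settings and calculate organelle-to-cytosol ratios for both reporters. Compare culture means, treating cultures as the replicates. A reproducible PTS2 deficit with normal PTS1 import supports a contribution by the motif to the PTS2 pathway.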